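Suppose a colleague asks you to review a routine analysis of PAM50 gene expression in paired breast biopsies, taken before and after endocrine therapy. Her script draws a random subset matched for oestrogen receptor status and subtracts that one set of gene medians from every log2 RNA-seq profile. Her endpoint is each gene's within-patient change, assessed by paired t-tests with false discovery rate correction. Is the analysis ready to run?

Write out the paired difference first. For a gene with reference value r, it is (after − r) − (before − r), which equals after − before. The reference cancels exactly, whichever tumours are drawn.

The draw does matter when centred profiles are assigned to PAM50 centroids, because shifting the reference flips tumours nearly tied between subtypes. Her endpoint is a per-gene difference with no subtype assignment, so every draw gives identical estimates and p-values. Approve the script as written and have her run the paired tests.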